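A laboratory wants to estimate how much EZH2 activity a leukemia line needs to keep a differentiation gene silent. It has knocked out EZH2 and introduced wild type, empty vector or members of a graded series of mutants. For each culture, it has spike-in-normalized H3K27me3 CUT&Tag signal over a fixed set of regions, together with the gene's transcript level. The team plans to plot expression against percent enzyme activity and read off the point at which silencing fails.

**1. What should define zero on the activity axis?**

A catalytically dead EZH2 rescue should, so the team must add one in a parallel run, with matched expression and confirmed assembly. EZH1 can increase after knockout and decline on rescue with either active or inactive EZH2. Empty-vector cells may thus have a compensating background missing from the mutant cultures. Each replicate's signals should be scored as 100 × (mutant − dead)/(wild type − dead).

**2. How would an empty-vector zero distort the silencing threshold?**

It would make the cells seem to need less activity than they do. When empty vector lies at fraction f of the dead-to-wild-type range, activity a appears as (a − f)/(1 − f). For a hypothetical f of 0.2, a true threshold of 30% becomes 12.5%.

**3. What should be checked before fitting the curve?**

The team should blot EZH1 throughout and measure f directly, because the effect is known from one line and its cause is inferred from correlation. Unstable or non-assembling mutants should be left off the curve and compared with empty vector, since persistent EZH1 could mimic residual catalysis.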